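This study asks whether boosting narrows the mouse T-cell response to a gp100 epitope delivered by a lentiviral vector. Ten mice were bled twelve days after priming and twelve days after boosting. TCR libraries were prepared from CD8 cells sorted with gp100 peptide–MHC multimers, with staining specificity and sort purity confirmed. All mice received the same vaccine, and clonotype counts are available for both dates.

Sequenced empty-vector controls are needed when diversity changes in unsorted blood are attributed to an antigen, because responses to the preparation can narrow that repertoire just as much. These libraries contain verified gp100-binding cells, so unrelated expansions are largely excluded and the ordinary paired analysis applies. We will downsample to comparable cell numbers and equal read depth, calculate D = exp(−Σ p ln p) from clonotype frequencies, and report mean within-mouse log10(D_boost/D_prime) with its confidence interval. An interval below zero will indicate that this epitope's repertoire narrowed after boosting.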